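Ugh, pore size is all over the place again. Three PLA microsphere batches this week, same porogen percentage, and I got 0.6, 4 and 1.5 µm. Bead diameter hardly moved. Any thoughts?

I'd suspect the solvent removal rate. Bead diameter is set during emulsification, which seems reproducible, while pores keep coarsening until the PLA hardens. In order, I'd check these:

- Evaporation may be varying. Fix the beaker, bath volume, stirring, temperature and sash height, since slower hardening usually gives bigger pores, unless the porogen has time to escape.
- The oil-to-water ratio may be drifting. In single PLGA/PVP emulsions from dichloromethane, pore size can peak sharply around 2 to 2.5% v/v. PLA may differ, but if your recipe is similar, measure the oil accurately and compare 1.5 to 3%.
- The porogen or solvent may have picked up water, which shifts phase separation. Use dry materials and one fresh stock, at the same age each time.
- If you use a primary emulsion, it may be coarsening while it waits. Time that transfer.

Run three batches side by side from one stock. If they agree, the culprit is stock or daily conditions. If not, try quenching into a large water volume at a fixed time. Also confirm that you're comparing like with like, as surface and interior pores can differ severalfold.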